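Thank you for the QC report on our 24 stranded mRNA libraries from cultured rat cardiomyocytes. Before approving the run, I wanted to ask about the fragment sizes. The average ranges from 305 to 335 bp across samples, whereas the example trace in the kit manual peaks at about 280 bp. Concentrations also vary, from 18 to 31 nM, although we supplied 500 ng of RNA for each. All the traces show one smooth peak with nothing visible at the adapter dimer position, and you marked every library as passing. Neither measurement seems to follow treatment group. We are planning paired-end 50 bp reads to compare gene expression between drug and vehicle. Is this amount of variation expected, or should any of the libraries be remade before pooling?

Yes, this variation is expected, and none of the libraries needs remaking.

Averages of 305 to 335 bp are a tight range for 24 libraries. The manual's trace is only an example, and the average usually sits above the peak because the distribution has a tail of longer fragments. After subtracting roughly 120 to 140 bp of adapters, your inserts are around 165 to 215 bp, which suits paired-end 50 bp reads well.

Concentrations of 18 to 31 nM are also normal from equal inputs, because mRNA content, bead recovery and PCR efficiency all vary a little. Every library has ample material, and equimolar pooling will even out the differences. The single smooth peaks, absence of adapter dimer and lack of any pattern by treatment are just what you want for comparing drug with vehicle, so you can go ahead and approve the run.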